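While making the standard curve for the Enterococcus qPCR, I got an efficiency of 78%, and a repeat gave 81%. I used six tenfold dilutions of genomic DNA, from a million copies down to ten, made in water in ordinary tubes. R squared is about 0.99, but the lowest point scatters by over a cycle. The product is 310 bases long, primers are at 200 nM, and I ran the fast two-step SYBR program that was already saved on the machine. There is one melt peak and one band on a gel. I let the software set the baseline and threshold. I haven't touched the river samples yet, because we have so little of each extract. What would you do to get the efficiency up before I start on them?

My best bet is that 310 bases is too long for the fast program, with DNA loss in the dilutions adding to it. I would work in this order:

1. Lengthen the cycle. Try 95°C for 15 seconds and 60°C for 60 seconds, or add a 30 second extension at 72°C.
2. Make fresh standards in low-bind tubes, using 10 mM Tris, 0.1 mM EDTA and about 10 ng/µL carrier tRNA. Dilute DNA sticks to plastic, which steepens the slope. Run both series in triplicate on the slower program. If both recover, it was the cycling, and if only the new one does, it was the dilutions.
3. If efficiency stays low, try primers at 300 and 500 nM with a 56 to 64°C annealing gradient, checking for a single melt peak.
4. Failing that, switch to an 80 to 150 base product, such as the EPA Method 1611 Enterococcus assay.

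Before running anything, refit your existing curves without the ten-copy point, where sampling scatter is normal, and check that the baseline ends before the top standard rises. Aim for 90 to 110% efficiency, a slope of about -3.6 to -3.1.

Once it passes, test river extracts at 1:5 with a known spike, which checks for inhibition while using very little.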